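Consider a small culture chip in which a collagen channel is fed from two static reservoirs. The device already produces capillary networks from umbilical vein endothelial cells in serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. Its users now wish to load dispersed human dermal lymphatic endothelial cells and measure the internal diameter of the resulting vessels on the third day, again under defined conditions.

The customary move is to change the cells and keep the medium. With those five factors, however, lymphatic cells make mostly solid cords, which seem to break up with time and offer few lumens to measure. Excess contraction and regression signaling are suspected, so drugs that oppose regression are supplied from the outset.

Load 2 million cells/mL in 2.5 mg/mL collagen I and allow 30 minutes for gelation. Immediately fill the reservoirs with five-factor medium containing 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. The first two raise cyclic AMP, while the others inhibit p38 and HDAC6, respectively. Renew the complete mixture at 48 hours and fix at 72. Hollow, branching vessels develop within 48–72 hours and require neither VEGF-C nor phorbol ester.

The recipe rests largely on images from one laboratory, so verify it in your device alongside a chip given only the factors. Stain for CD31, and record diameters only where confocal cross-sections show an open center.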